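Can good feeding conceal how an organism works? The mould *Aspergillus niger* needs a regulator called LaeA to make certain chemicals on a lean medium. On a rich one, mutants without LaeA make them anyway, possibly through another route, so the regulator seems less important than it is. The general point is that abundance can hide something that matters in leaner times.

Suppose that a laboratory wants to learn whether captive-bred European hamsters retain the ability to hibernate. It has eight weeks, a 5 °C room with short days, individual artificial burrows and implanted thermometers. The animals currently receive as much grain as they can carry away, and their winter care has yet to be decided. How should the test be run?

Carrying on as before would mean judging a survival response in animals with little need of it, and such tests tend to understate ability. The grain store corresponds to the rich medium, and torpor to the machinery that seems dispensable. Hamsters that merely put off hibernation might be declared to have lost it. The resemblance is one of logic, with no shared mechanism implied, so it justifies a check.

A relative offers firmer guidance. Syrian hamsters take about three months to hibernate when well fed, but about one when food dwindles. The schedule is three weeks of cold and short days, then 10 g of food, 5 g the next day and 3 g daily afterwards, starting at a body weight of 115–135 g.

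Those amounts must not be copied for the much larger European species. Acclimate the animals fully, then compare a fed group with one whose stores are removed and whose ration falls gradually, under approved weight-loss limits and daily checks. If plenty is masking the ability, the rationed group should begin cycling sooner.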